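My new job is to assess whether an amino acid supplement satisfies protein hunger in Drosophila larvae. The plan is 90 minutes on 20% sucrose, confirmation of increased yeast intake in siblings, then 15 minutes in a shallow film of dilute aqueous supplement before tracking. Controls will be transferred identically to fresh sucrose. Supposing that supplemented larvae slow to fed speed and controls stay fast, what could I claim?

Handling could change speed, but both groups get the same transfer, so I can drop that concern.

The supplement arrives in a carrier that the controls don't get, however. Whenever a pretreatment creates a need that the carrier can meet, an inert ingredient can look like a cure.

My carrier is water, and larvae coming off such concentrated sugar are probably dehydrated. They drink about twice the usual amount, and 15 minutes on water alone restores roughly normal crawling. I could endorse a useless supplement.

I could claim only that the solution reverses the speeding. The siblings' appetite for yeast wouldn't show that the speed ever came from protein hunger, so each behavior needs its own rescue test.

I'll compare 15 minutes on supplement, plain water and fresh sucrose, with fed larvae as the baseline, and measure both speed and yeast intake afterward. Water should leave little speed difference to explain. Evidence for satisfying protein hunger would be the supplement lowering yeast intake further than water does.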